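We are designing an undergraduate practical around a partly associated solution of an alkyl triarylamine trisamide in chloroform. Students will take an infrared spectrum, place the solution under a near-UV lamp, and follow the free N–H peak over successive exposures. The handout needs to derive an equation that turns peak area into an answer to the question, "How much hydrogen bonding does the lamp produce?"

Begin with Beer's law. At fixed concentration and path length, fully dissociated neutral molecules give a free N–H area A₀. With a fraction b of the groups bonded, the area is A = A₀(1 − b).

The lamp also oxidises this compound. Let x be the additional fraction of absorbance lost by any route other than bonding. Then A = A₀(1 − b − x), so

α = 1 − A/A₀ = b + x, and b ≤ α.

Equating α with bonding silently sets x to zero. Nor can an EPR count stand in for x: radicals amount to about 5% while the neutral molecule's UV band halves and α climbs roughly 20 points.

To recognise oxidation, students should promptly compare exposed and covered portions of equal age and temperature by FTIR and UV-Vis-NIR. Oxidation products absorb near 3200 cm⁻¹, 1566 cm⁻¹ and 820 nm, whereas normal stacks appear near 3290 and 1655 cm⁻¹.

Have the handout ask for the initial bonding, its maximum after exposure, and a proposed structural test of assembly.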